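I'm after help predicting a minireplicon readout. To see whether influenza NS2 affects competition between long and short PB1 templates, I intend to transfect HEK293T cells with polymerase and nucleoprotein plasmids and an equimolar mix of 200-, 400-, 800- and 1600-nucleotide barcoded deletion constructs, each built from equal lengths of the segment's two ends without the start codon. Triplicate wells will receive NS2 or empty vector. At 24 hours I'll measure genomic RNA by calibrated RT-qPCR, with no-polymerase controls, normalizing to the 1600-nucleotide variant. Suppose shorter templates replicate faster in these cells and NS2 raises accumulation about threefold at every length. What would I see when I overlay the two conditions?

I'll put illustrative numbers through the calculation first. Suppose the 200-, 400-, 800- and 1600-nucleotide templates reach 20, 8, 3 and 1 units with empty vector. With NS2 they reach 60, 24, 9 and 3. Dividing each set by its own 1600-nucleotide value gives 20, 8, 3 and 1 both times, so the common factor cancels.

Could something run out and bend one curve? At roughly 24 nucleotides per nucleoprotein, the shortest template needs about 8 copies and the longest about 67. Tripling the RNA triples the demand for nucleoprotein and polymerase, and a shortage could change the competition. But you've supposed a threefold gain at every length, so any limitation is already included in that outcome. Plasmid DNA and unreplicated transcripts could also flatten the ratios if they approached the weakest signal. I'd roughly expect replication to exceed that background tenfold or more, and your no-polymerase wells measure it directly.

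I also wonder about having only one deletion junction per length. An odd junction could move one point, but that offset would appear in both conditions. To separate the curves it would have to respond specifically to NS2, which the uniform increase excludes here. It only limits how precisely I'd generalize the shape of the length dependence.

So I'd expect two essentially superimposed curves, highest at 200 nucleotides and falling to exactly 1 at 1600, with no threefold gap between them. That correctly indicates that NS2 leaves competition among these lengths unchanged. To show its overall stimulation, I'd also plot calibrated copies per equal RNA input before normalization, where the NS2 curve should run parallel and about threefold higher on a logarithmic axis.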